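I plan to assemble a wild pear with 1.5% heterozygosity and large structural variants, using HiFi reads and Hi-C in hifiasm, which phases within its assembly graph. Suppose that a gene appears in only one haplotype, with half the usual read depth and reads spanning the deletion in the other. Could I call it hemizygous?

You are inferring absence from processed material, and a step that discards something distinctive can manufacture absence. When bacterial surfactants are extracted, for instance, some product never reaches the solvent, probably trapped between the liquids, so production looks low.

For that to happen, something must be set aside. FALCON-Phase does this by cutting haplotigs, the alternative haplotype's contigs, down to their aligned spans, which can cost tens of megabases unless placement is edited to keep them whole.

Your assembler phases in the graph and has no such cutting step, so there is no placement to edit. Run it as usual. With that depth and those spanning reads, you could report the gene as hemizygous.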